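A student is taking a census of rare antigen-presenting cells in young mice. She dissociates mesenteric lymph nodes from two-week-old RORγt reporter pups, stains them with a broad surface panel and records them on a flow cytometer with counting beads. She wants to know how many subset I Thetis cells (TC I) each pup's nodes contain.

**1. Which events should she count?**

She should count all live CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ single cells, whatever their reporter signal.

**2. Why not start with RORγt+ cells, as is customary for Thetis cells?**

TC I make so little RORγt that many look negative. At this age and site, she should expect that gate to discard nearly half. Elsewhere, the loss would need checking.

**3. Would RORγt-Cre fate mapping rescue the count?**

No. Most reporter-negative TC I also lack the fate-map label, so she should rely on their surface markers.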